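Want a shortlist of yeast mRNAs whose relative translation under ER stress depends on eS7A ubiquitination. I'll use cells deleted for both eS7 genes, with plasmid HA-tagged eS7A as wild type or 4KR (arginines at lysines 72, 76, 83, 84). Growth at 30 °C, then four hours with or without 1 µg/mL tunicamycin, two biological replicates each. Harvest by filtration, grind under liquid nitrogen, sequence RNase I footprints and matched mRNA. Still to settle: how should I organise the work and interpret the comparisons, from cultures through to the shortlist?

Dependence on ubiquitination should appear as a difference between the strains' stress responses, so comparing treated cultures alone would include baseline differences. Matched mRNA separates translation from abundance. Normalisation hides any global repression, but that is harmless because the question concerns relative translation. Two replicates will mainly detect large effects.

Split each culture into treated and vehicle halves, keep them exponential, and process strains together, making both libraries from each of eight lysates. Check footprint periodicity, replicate agreement and HAC1 splicing. Model footprint counts relative to mRNA, testing the genotype-by-treatment interaction. Shortlist well-covered mRNAs passing a 5% false discovery rate, ranked by effect size, as candidates for dependence on eS7A ubiquitination.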